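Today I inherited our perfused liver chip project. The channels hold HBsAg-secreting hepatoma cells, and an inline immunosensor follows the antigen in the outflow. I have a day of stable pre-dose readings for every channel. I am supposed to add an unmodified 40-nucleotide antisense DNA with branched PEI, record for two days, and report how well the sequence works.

I should give parallel channels a non-targeting 40-mer complex, keeping strandedness, backbone, dose and PEI ratio identical. Pre-dose readings could flatter our sequence, because branched PEI carrying short DNA can itself take away around half the secreted HBsAg without harming cells. I would miss that with polymer-only, oligo-only or plasmid channels.

I'll divide each trace by its starting level, then compute 1 − targeting/control at matching times. I don't know how large the background is under flow, so I'll show both traces and repeat the pair with a different carrier.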